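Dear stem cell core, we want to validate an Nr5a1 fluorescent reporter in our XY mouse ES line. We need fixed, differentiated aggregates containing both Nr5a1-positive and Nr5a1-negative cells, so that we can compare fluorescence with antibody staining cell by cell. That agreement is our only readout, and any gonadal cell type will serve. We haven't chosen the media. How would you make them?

Your request resembles jobs in which a cue used to start differentiation may go on to bias the final identity. In our fetal ovarian somatic cell protocol, XY cells come out ovarian-like, possibly because the early WNT activation by CHIR99021 lingers. People who need Sertoli-like cells therefore add 20 μM IWR1 on day 4, keeping BMP4 and FGF9.

That bias spoils an experiment only when the answer depends on which fate the cells take. Yours will very likely be Foxl2-high, but they will still express Nr5a1, which is all your comparison requires.

We'll run the ordinary protocol, with 14 μM CHIR99021 at aggregation, the usual day-2 change, and 20 ng/mL BMP4 with 2 ng/mL FGF9 from day 4. No WNT inhibitor is needed.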